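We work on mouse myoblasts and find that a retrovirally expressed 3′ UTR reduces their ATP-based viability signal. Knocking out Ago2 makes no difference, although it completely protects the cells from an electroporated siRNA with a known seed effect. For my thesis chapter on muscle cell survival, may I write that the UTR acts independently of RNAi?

First express two known seed-acting shRNAs and a scrambled hairpin from comparable retroviruses, matching the UTR's selection and timing. Check expression and normalize within each genotype. Other Argonautes can mediate seed repression, so expressed hairpins may stay active where your electroporated duplex fails.

Only if the knockout rescues the hairpins does the UTR's persistence count against RNAi. Until then, write, "Ago2 is not required in these myoblasts, and RNAi remains possible." Findings on this mismatch vary among labs, which is another reason to test it in your mouse cells.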